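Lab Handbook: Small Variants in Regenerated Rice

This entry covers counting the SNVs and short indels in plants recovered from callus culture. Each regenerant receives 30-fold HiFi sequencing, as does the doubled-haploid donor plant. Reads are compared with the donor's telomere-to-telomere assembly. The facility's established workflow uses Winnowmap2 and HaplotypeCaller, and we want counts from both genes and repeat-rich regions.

Use the established workflow unchanged.

1. Align with Winnowmap2, because the expectation that minimap2 scores better concerns plants structurally different from their reference. Ours are compared with their own donor.
2. Apply routine mapping-quality filters and masks. These mislead when abundant sequence absent from the reference sends reads confidently onto related repeats, but the donor assembly contains essentially everything a regenerant inherits.
3. Remove calls also found in the donor's reads, since they are background, and count the remainder. Simulating reads and sorting them by origin is unnecessary here.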